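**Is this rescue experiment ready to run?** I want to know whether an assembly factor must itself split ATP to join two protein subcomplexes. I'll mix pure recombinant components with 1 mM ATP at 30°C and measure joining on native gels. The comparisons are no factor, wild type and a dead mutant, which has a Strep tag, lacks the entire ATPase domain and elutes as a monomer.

**Best answer**

Rescue by something called dead makes me check how it was disabled, because a trace of activity can be enough when each complex needs only one event. The ribosome assembly factor RIOK1 is the cautionary example. Its kinase-dead D324A mutant appears to split ATP and keep the products, so rescue leaves a role for catalysis open.

That requires an active site, however, and your construct has none. It cannot split even one ATP, and your purified mixture supplies no wild-type copy. Run the three conditions as planned. If the mutant promotes joining as wild type does, conclude that the factor's own ATP hydrolysis is dispensable here.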